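Can a process speed up while its marker fails to increase? Cells make the protein LC3 ready for use in autophagy, their recycling pathway, which then digests it. In cells that recycle heavily, a stimulating drug can hasten digestion enough to reduce the marker, and so appear useless.

Similarly, new histones carry a chemical label when yeast repackages repaired DNA. The label may never build up at the site, probably because it is erased soon after arrival. Neither level can be interpreted until losses are accounted for.

Exercise.

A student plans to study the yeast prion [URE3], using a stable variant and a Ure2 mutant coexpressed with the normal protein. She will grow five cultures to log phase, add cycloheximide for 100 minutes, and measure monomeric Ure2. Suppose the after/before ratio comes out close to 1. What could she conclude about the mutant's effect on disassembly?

Solution. Her monomer is the marker, release from fibres is its source, and growth at fibre ends does the job of digestion or erasure. Stopping translation doesn't stop that growth. For weak Sup35 prions, soluble protein consequently drops during a chase, and a disassembling mutant can give a flat result. Whether this Ure2 variant behaves likewise is untested here, but "no effect" could be a false negative.

She can conclude only that there was little net change. She needs the ratio for an expression-matched wild type with the same variant, since that value, rather than 1, represents no effect. She should also chase both strains with 3 mM guanidine hydrochloride added, checking that it inhibits fragmentation by Hsp104 in her system. Enhanced release would be supported if wild type declines, the mutant's ratio is significantly higher, and guanidine significantly lowers that ratio so that the decline reappears.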